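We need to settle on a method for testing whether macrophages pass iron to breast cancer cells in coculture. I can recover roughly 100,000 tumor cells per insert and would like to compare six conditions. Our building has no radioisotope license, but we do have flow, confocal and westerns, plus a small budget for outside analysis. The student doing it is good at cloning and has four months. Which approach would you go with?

I'd load the macrophages with the stable isotope iron-57 and send the tumor cells out for ICP-MS. It needs no license and shows that the iron came from the macrophages.

1. Talk to the facility first. Expect only around a nanogram of iron per insert, so ask about blanks and collision cell measurement of the 57/56 ratio.
2. Load macrophages overnight with 50 to 100 µM iron-57 citrate, wash thoroughly, and chase for a few hours before adding the inserts for 24 to 48 hours.
3. Wash the tumor cells with PBS/EDTA, count them, and pellet in metal-free tubes.
4. Pilot one insert against three pooled, looking for enrichment above the natural 2.1%. Include unlabeled cocultures and macrophage-free wells taken through loading and washing to reveal carryover.
5. Run six conditions in three independent experiments, budgeting for about 30 samples with controls.

To save money, choose your time point beforehand using surface transferrin receptor by flow and ferritin westerns. If enrichment is marginal, pool more inserts or use iron-58, which costs more but has a lower natural background.

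If ICP-MS proves unaffordable, those same assays plus calcein quenching are the fallback, though they show iron status without identifying its source. A cloned iron-responsive reporter shares that limitation and could consume half the student's time, so I'd reserve it for later single-cell work. I'd skip tracking GFP-tagged ferritin, since a cage can carry thousands of iron atoms with only a few tags, so real transfer could go unseen.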